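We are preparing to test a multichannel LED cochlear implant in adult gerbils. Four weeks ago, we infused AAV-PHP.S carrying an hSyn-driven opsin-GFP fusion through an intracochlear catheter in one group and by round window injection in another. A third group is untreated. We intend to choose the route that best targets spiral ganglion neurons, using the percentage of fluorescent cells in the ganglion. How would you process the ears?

Process them so that inner hair cells can be scored alongside neurons. In adults too, hSyn allows expression in these cells, potentially in around half or more of the survivors. Your LEDs could therefore illuminate two opsin-bearing populations, and ganglion counts would reveal only one.

1. Fix and decalcify, then prepare 220 µm vibratome sections perpendicular to the modiolus. These preserve long runs of hair cells with their neurons, whereas thin axial sections catch only a handful.
2. Immunolabel one section per turn for GFP, parvalbumin and calretinin, clear it, and acquire 30 µm stacks at 40×.
3. Measure neurons per ganglion volume and hair cells per 100 µm. Set the hair cell GFP threshold at the non-neural background mean plus two standard deviations.
4. For each population, divide positive density by total density for transduction, and by untreated density for yield. Total divided by untreated density gives survival.

Choose on neuronal yield, hair cell labelling and survival together, since catheter delivery can destroy most inner hair cells. Data on routes are sparse, so trust your own comparison.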